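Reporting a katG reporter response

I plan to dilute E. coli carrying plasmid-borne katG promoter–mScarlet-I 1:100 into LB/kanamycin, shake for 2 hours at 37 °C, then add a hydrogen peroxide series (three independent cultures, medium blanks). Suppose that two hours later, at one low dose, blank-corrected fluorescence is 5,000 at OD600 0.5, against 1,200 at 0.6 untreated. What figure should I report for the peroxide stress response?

Report about a fivefold induction of the katG reporter at that dose after two hours. Fluorescence per OD600 is 10,000 with peroxide and 2,000 without. Calculate this ratio for each of the three cultures and give the mean and spread.

Could peroxide brighten the cells without activating the promoter? Slower growth concentrates the protein, but densities of 0.5 and 0.6 allow only a roughly 20% effect. mScarlet-I is already stable and matures well in shaken cultures, so altered degradation or maturation has little to add, and mild peroxide stress will not raise general transcription severalfold. Activation of katG by the peroxide sensor OxyR readily explains a rise of this size.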